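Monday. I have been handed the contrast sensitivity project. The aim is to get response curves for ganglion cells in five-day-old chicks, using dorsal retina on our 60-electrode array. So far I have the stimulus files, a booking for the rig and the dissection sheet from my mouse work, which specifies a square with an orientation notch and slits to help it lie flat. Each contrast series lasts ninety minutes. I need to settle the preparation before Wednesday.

Every spike I record will come from a sheet of connected, living tissue that I have just injured by cutting. In a chick, the effect of that injury need not stay at the edge. It can launch spreading depression, a depolarising wave that crosses a piece this size in about a minute. I could then mistake suppressed cells for cells with poor contrast sensitivity.

That makes my notched square the wrong shape. Corners tend to start these waves, and the notch and slits add more. I will still use high-magnesium Ringer for dissection, but I cannot count on it to stop them.

I will watch the slab as it flattens and choose a region that never doubles over. From that I will cut a rounded piece 2–3 mm across, giving up electrode coverage before accepting a fold. Orientation goes in my notebook. After transfer, I will trim away the forceps marks without creating new angles.

Nobody has given me a controlled test of shape, so I will watch for milky fronts and repeat a reference flash between contrast blocks.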